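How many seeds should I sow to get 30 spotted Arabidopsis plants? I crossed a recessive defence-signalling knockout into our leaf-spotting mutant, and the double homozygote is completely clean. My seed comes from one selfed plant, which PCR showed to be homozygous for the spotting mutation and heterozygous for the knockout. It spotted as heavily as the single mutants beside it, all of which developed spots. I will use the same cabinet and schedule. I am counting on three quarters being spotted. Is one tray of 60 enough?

Yes, provided germination is good.

That expectation fails when an allele known as recessive suppresses lesions in a single copy. This happens with sid2 in the atips1 background, where heterozygotes stay clean and only a quarter of their selfed offspring form lesions. Dominance depends on the trait and background, so the label on a stock cannot settle it.

Your parent plant supplies the evidence you need. It was a confirmed heterozygote in the right background, and it spotted fully under the conditions you will use. Its heterozygous offspring should do the same, leaving only the double homozygotes clean. The spotted fraction is therefore p = 0.75.

For about 97.5% confidence, choose the number of plants N so that Np − 2√(Np(1−p)) reaches your target. With 48 plants, that is 36 − 6 = 30. At 90% germination you would need about 54 seeds, so your tray has room to spare. Sow it as planned, with a few single mutants alongside to confirm that spotting develops normally.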